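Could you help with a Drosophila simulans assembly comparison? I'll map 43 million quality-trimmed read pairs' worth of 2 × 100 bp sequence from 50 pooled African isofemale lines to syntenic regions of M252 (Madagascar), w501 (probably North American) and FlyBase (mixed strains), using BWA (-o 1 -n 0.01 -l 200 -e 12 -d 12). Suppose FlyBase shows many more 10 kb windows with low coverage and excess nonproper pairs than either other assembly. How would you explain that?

Low coverage and nonproper pairs together suggest that the reference has the wrong local structure. Inverted or misplaced contigs and wrongly sized gaps put mates at unexpected distances or orientations, while missing or erroneous sequence leaves reads unmapped.

Ancestry could contribute, since African reads might match a Madagascar strain better. But it would have to penalise FlyBase far more than w501, which is probably non-African and still maps well. Your settings also tolerate roughly five or six differences per read, against the one or two expected from ordinary polymorphism. Relatedness might give M252 a slight edge over w501, but it is unlikely to produce your pattern.

Real structural variation in the FlyBase strains is another possibility. However, D. simulans has few common large inversions, and indels and transposon insertions should affect the other references too. The FlyBase strains would need an implausible excess of private rearrangements.

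I would therefore explain the result as poorer assembly quality in FlyBase, with more gaps, misjoins and base errors, plausibly from combining low-coverage sequence from several strains into one mosaic. To tell these defects apart, overlay the flagged windows on runs of Ns and contig joins, and look for local breaks in alignment where M252 and w501 agree with each other.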